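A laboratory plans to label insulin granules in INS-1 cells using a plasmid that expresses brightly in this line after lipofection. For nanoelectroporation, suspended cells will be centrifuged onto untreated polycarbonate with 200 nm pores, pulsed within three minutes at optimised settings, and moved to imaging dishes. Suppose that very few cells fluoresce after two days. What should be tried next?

A faulty construct is the natural suspect, but its performance after lipofection clears it.

The vulnerable step is the one in which mechanical force stands in for attachment. Settling a cell over an opening does not ensure that it closes around the rim. That probably requires quick adhesion, which varies with the material.

In this case the cells have three minutes on a plastic to which they attach poorly. Little DNA will enter, and the laboratory could waste weeks on harsher pulses or abandon the technique.

The next thing to change is the surface, whose chemistry remains decisive after centrifugation. For INS-1 cells, PVP coating is no cure, and fibronectin does not appear to be one either. Alumina improves delivery dramatically, probably through a better early seal. Apply about 12 nm by atomic layer deposition at 90 °C, which narrows the pores to about 176 nm. Keep the pulses and delay unchanged, and compare coated with untreated membranes by measuring labelled plasmid immediately.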